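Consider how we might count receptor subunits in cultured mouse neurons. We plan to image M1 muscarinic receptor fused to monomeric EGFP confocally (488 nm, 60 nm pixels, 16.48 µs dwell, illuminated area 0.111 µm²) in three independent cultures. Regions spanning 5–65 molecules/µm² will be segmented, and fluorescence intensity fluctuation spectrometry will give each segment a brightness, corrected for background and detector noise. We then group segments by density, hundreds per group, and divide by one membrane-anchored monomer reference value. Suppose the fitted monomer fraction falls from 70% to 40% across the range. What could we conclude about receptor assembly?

Dividing by one reference value assumes that a monomer gives the same measured brightness distribution at every density. Its true brightness is constant, but the estimate from a small segment need not be. Here the illuminated area holds on average only 0.55 molecules at the bottom of the range and about 7 at the top.

At the sparse end, sampling matters. About 30 pixels fit within one illuminated area, so a segment of several hundred pixels contains few independent patches and perhaps ten molecules. Its brightness estimates will be skewed, with a peak that can lie below the true value. As density rises, the distribution changes shape and position, and a fit with fixed monomer and dimer peaks can read that as assembly. Hundreds of segments define this bias more precisely without removing it.

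At the dense end, uneven membrane matters more. Molecular variance grows with the mean intensity, whereas variance from folds, tilt or intracellular fluorescence grows with its square. The fractional excess brightness is therefore roughly the occupancy times the squared relative unevenness, before a beam shape factor. An illustrative 20% unevenness adds about 2% at the lowest density and 30% at the highest. By comparison, going from 70% to 40% monomer, with the remainder dimeric, raises mean brightness from 1.3 to 1.6 units, only 23%. The artefact could thus match the entire effect, and neither background correction nor a constant divisor cancels it.

The result would show that apparent brightness rises with density, but would not establish concentration-dependent assembly, since an unchanging receptor population could give the same trend. The membrane-anchored monomer should be measured across 5–65 molecules/µm², ideally in comparable neuronal regions, with identical segmentation and fitting. Each receptor group should then be calibrated against its density-matched reference. Only a rise beyond that of the monomer would support increasing association.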